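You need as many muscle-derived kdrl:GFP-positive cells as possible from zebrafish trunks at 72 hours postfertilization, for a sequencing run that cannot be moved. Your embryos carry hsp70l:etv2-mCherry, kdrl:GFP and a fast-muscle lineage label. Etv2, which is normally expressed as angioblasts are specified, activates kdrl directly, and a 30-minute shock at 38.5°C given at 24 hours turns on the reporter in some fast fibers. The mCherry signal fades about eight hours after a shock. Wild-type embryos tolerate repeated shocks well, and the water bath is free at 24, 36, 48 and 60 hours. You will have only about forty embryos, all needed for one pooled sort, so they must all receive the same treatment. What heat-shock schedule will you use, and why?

A shock at 24 hours gives a pulse of Etv2 that is largely gone by 32 hours, leaving forty hours before the sort. Since Etv2 activates kdrl directly, using all four bath slots is tempting. What counts, though, is how many responding fibers reach the collection tube alive and green.

A fiber that responds could revert once the pulse ends. However, Etv2 normally acts briefly and hands over to factors such as Fli1 and Erg, so fading mCherry need not mean that the endothelial program has stopped. GFP also persists for a day or more. I expect some partial responders to dim, but properly converted cells should maintain the reporter themselves.

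A fiber that does not respond goes on maturing. Only some fast fibers respond even at 24 hours, and their muscle identity should become harder to override as development moves further from angioblast specification. Direct activation still requires accessible chromatin and suitable partners. Shocks at 36, 48 and 60 hours would therefore probably produce plenty of mCherry but few new green cells.

Meanwhile, the heat-shock promoter sends Etv2 into the rest of the embryo too. Heat itself is little worry, given the wild-type tolerance, but those embryos make no ectopic Etv2. Repeatedly forcing a vascular regulator throughout the body risks disturbed circulation, edema and death, and could hinder maturation of cells already converted. With forty embryos treated alike, that damage would fall on the entire sample.

Converted cells might also leave the myotome and join nearby vessels, but they should mostly stay in the trunk and retain the lineage label. At dissociation, long, mature fibers tend to rupture or catch on the strainer. Any fibers that a late shock merely turned green would thus be the hardest to recover.

I will give one 30-minute shock at 38.5°C at 24 hours, then leave the embryos at 28.5°C until the sort. My one check will be to confirm mCherry induction about three hours afterward. I am moderately confident that this will outyield repeated shocks, although the declining responsiveness and cumulative toxicity are expectations that have not been measured here.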